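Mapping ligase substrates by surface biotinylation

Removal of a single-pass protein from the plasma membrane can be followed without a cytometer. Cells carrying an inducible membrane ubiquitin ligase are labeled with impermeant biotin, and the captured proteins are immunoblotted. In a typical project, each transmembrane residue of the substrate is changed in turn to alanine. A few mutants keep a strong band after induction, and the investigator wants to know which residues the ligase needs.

Test a substrate whose whole hydrophobic segment is polyvaline before calling any residue necessary. A lone alanine may obstruct downregulation even when the ligase needs none of the native side chains, and repeating the blot cannot reveal this.

Preserve the segment's length, boundary anchors, flanking regions and cytoplasmic lysines. Provided the uninduced surface band is comparable to wild type, compare their fractional losses after induction. Equal loss shows that the replaced side chains are dispensable. A persistent band supports a sequence requirement, particularly if another ligase can still remove the construct.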